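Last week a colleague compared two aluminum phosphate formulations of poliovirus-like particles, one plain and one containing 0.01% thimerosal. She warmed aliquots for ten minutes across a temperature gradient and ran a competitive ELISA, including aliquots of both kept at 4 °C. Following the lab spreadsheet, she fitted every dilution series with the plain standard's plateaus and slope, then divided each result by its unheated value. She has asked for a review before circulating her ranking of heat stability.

An EC50 ratio measures relative antigen content only when the two curves have the same shape. Thimerosal can break that condition. It passes into the coated wells with the supernatant and can reduce the top plateau and shift the slope, with damage to antibody or coating the suspected reason. The spreadsheet may count that dimming as antigen, and her final division need not undo it.

The ranking should wait for a refit, which her existing data allow. She should fit the two 4 °C series separately to optical density = bottom + (top − bottom)/(1 + (x/EC50)^slope), where x is nominal concentration. Each heated series should inherit plateaus and slope from its own formulation's control. Retention is then 100 × control EC50/heated EC50.

She should confirm that those shapes describe the heated points, and that each formulation achieves 80–120% dilution recovery with relative standard deviations within 20%. How far the answer will move cannot be predicted. If the freely fitted controls coincide, her original analysis can stand.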